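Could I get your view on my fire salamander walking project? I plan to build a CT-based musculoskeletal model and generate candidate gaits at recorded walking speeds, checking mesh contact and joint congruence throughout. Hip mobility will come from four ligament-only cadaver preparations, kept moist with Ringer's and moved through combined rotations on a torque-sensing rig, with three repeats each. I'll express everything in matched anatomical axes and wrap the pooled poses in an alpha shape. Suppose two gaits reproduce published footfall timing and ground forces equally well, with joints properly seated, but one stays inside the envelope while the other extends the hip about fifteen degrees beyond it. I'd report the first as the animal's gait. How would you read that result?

Let's start with what the envelope measures. It encloses the poses that four dissected hips reached under the torques and paths the rig applied. We are comparing it with a living hip that carries weight and is driven by muscle, so we need to ask whether the two share a boundary.

Some worries fall away. Ringer's limits stiffening from drying, matched axes address coordinate mismatch, and combined rotations capture the coupling that single-axis tests miss. Contact and congruence checks guard against impossible poses, but both gaits pass them, so they cannot help us choose.

The tempting assumption is that removing muscle can only increase mobility, making the envelope a generous outer limit. That holds only if loading and joint position are otherwise comparable. A salamander hip has thick, deformable cartilage and a compliant capsule, so its apparent limit depends on the torque at which we stop. In life, muscle and ground forces can compress the joint, shift the femoral head and change which fibres tighten. The rig may also miss the particular combination of extension and long-axis rotation used in late stance, and the alpha shape treats unvisited poses as forbidden. Repeats and pooling would not remove a bias shared by every preparation. Fifteen degrees could plausibly lie within that mismatch, and because only one gait crosses the boundary, any underestimate decides the winner.

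I would therefore report both gaits as compatible with the footfall and force data, noting that one exceeds the passive range measured under your rig's conditions. I am fairly confident that excluding it risks discarding the real gait, although that does not show it is the right one. Before naming either as the animal's gait, we should compare both with hip angles from live walking salamanders, ideally from biplanar X-ray video expressed in the same axes.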